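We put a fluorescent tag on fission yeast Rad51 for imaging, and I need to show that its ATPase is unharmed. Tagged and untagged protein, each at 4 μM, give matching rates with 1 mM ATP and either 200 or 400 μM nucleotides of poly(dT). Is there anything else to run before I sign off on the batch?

Signing off now could mistake two flat points for full activation. Both lie far above three nucleotides per protomer, around where human RAD51 peaks before declining. Surplus DNA can thereby hide an almost twofold defect. Your yeast protein may simply plateau, but check.

Assay both preparations at 0, 4, 8, 12, 16, 24, 40 and 120 μM nucleotides, changing nothing else. Look for maxima matching in height and position. A lower, unshifted maximum suggests slower turnover, while one needing extra DNA warrants checking protein concentration and testing binding.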